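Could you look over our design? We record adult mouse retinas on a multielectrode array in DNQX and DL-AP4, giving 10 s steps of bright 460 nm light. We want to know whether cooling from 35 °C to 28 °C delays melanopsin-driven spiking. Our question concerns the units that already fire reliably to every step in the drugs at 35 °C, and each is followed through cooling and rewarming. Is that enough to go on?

Yes, keep your design. Synaptic blockade misleads when it is used to find every melanopsin cell, because weak currents probably alter synaptically driven firing without producing spikes alone. A census would also need a drug-free comparison of cone-matched spectra. You are following cells that already spike in the drugs, each as its own control, so the silent ones do not enter your question.

1. Maintain 80 µM DNQX and 130 µM DL-AP4, and confirm that responses to 500 ms flashes are gone.
2. At each stable temperature, give ten identical steps, 90 s apart.
3. Check spike sorting across conditions, since cooling changes waveforms.
4. Calculate each unit's change in median latency, reporting response failures separately.
5. Test the paired changes with retina as a grouping factor, and use rewarming to distinguish cooling from rundown.

Describe the result as applying to strongly responding cells, probably mostly M1. Labs have had mixed results on which cells blockade captures, so check the subtype anatomically if your conclusion depends on it.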